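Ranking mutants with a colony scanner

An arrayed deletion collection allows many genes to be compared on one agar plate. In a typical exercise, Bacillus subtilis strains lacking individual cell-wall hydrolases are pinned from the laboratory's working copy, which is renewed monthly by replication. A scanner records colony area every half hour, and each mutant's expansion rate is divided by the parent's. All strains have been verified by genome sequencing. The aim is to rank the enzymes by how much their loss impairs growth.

First obtain each mutant as close to its construction as possible, so that it can be compared with its passaged descendants. Every replication of an array is a passage, and a cell-separation mutant can shed much of its defect in about five. Because this can happen without a detectable suppressor, a sequence-verified working copy may place an important enzyme near the bottom of the ranking.

1. Recover stocks frozen at isolation, or rebuild the deletions. Keep several independent isolates, including minute or tacky colonies, and freeze new ones immediately. Count all transfers, including those needed for construction.

2. Record growth, texture and cell shape at once. Begin on agar, since a severely impaired isolate may fail in a liquid starter culture.

3. Replicate the isolates and parent at least five times, or as often as the working copy if that is more. Freeze the intermediates.

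4. Revive early and late stocks with minimal regrowth and scan them on the same plates.

5. Examine gently handled cells by light microscopy, recording all chain lengths and clumps. Look especially for loss of the longest chains, which clumping can exclude from electron micrographs.

6. Assess each trait on its own, since one may persist while others recover.

7. Sequence both stages to look for secondary mutations, and complement each deletion to link the defects to the gene. Neither test establishes that severity has been preserved.

Where a defect weakens, give both values with passage numbers and rank by the earliest. Where independent fresh isolates match their descendants, the working copy is suitable for those traits. Label any entry lacking an early comparison as a passaged strain with no detected secondary mutations, whose initial defect may have been greater.

The evidence for such recovery is qualitative and limited to one species, so there is no correction factor or safe number of replications. Even the first colony may have adapted, a possibility that inducible depletion can probe.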